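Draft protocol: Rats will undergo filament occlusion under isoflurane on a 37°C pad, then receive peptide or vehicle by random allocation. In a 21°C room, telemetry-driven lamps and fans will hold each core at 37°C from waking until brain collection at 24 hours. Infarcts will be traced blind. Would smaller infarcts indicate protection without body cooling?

Comments: Surgery followed by a cool room raises the question of what happens when outside support ends before self-regulation returns. Unwarmed rats at 21°C, even controls, can sink to about 34.5°C roughly 45 minutes after isoflurane, probably through lingering impairment of thermoregulation, and stroke fever is no dependable counterweight.

That drift needs an interval in which lost heat goes unreplaced. Your lamps respond to each rat's core until the endpoint, leaving no such interval. Smaller infarcts would therefore support protection at normal core temperature. Proceed as drafted:

1. Randomize and dose as planned.
2. Run the feedback system through 24 hours.
3. Compare the blinded infarct volumes, reporting the temperatures alongside.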